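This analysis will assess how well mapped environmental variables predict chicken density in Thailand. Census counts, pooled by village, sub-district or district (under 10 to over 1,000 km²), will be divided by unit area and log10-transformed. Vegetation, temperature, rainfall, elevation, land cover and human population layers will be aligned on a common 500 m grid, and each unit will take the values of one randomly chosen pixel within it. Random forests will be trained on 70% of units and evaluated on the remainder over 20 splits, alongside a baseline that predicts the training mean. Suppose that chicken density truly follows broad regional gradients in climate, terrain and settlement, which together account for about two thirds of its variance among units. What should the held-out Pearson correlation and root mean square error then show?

The held-out Pearson correlation should be strong, roughly 0.75 to 0.8, and the root mean square error should be roughly 35 to 40% below that of the baseline. The forest should beat the baseline in essentially all 20 splits.

These figures follow from the share of variance that is predictable. A model that captured two thirds of the variance would have a correlation equal to the square root of two thirds, about 0.82. Its error would be the square root of the remaining third, about 0.58 times the standard deviation of log density. The baseline's error will be close to one standard deviation, and its correlation is undefined because its predictions are constant. A forest trained on a finite sample should fall a little short of the ideal.

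A single pixel might seem a poor stand-in for a whole district, but it would seriously weaken prediction only if the relevant conditions varied within units by an amount comparable to their variation among units. Here density follows broad regional gradients. Even a 1,000 km² unit is only about 30 km across, in a country spanning many hundreds of kilometres, so almost any pixel places it correctly along those gradients. Land cover and human population are patchier, and a pixel will sometimes land on an atypical hill or town, but the forest can also draw on smoother, correlated layers. This should cost only a little accuracy, which the range above allows for.

We will report the mean and spread of both measures across splits, with error in log10 units. For illustration, if log density has a standard deviation of 0.6, the error should be about 0.38, a factor of roughly 2.4 in density, against a factor of 4 for the baseline. Such a result would mean that the mapped variables predict regional differences in chicken density well.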